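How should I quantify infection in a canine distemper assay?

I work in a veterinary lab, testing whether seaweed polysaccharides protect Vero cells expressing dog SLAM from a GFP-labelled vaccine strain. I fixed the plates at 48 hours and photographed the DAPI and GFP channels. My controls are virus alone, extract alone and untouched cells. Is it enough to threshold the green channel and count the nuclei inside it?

Best answer: That could miss the cells that were infected earliest. Distemper virus fuses these cells and then kills them. A dying syncytium may lose its GFP and remain as an attached clump of nuclei, which your threshold would label uninfected. If that happens mainly with virus alone, a useful extract could appear inactive.

Build a second mask from DAPI only. Segment nuclei without excluding big clumps, merge close neighbours, and keep clusters above a minimum size. Tune it to catch syncytia you can identify by eye, green or otherwise, while detecting almost none in untouched wells of matching density. Your extract-only wells will reveal whether the polysaccharides cause clumping themselves.

Then present syncytium count and area next to GFP area and total nuclei, all per imaged area. Real protection should reduce fusion and fluorescence while maintaining cell number.

This fading is known from a mouse coronavirus in one cell line, so overlay your masks to see whether it matters for distemper. If dark clusters are rare, the extra mask will change little.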